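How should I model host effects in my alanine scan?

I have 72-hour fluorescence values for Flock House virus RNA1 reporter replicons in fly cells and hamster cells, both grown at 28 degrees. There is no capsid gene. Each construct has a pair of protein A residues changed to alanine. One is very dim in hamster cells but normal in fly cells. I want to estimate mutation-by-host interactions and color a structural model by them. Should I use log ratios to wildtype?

Each fluorescence value is the product of days of inaccurate copying and competition inside cells. If wildtype sequence reappears and wins in one host, you get a large interaction term for residues that both hosts need. Log ratios cannot correct that, so verify genotypes before fitting.

For every fluorescent condition, collect RNA early and at 24, 48 and 72 hours. Remove DNA, then sequence RT-PCR products spanning the substitutions, along with your input RNA, and run no-RT controls. Make sure RNA levels are well above a polymerase-dead construct, or use later or negative-strand samples. Plot wildtype peak height divided by combined peak height at each edited base. Expect to miss minorities below roughly 10 to 20 percent.

Where the plot rises, label the entry as reverted and exclude its fluorescence from the fit. Retest a freshly isolated, checked clone, because stray wildtype template mimics reversion. Where it stays flat, require no compensatory changes elsewhere and normal early kinetics before coloring a site as tolerant, and compare wildtype amplification between hosts. There is too little evidence to assume a takeover rate, so check each construct.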